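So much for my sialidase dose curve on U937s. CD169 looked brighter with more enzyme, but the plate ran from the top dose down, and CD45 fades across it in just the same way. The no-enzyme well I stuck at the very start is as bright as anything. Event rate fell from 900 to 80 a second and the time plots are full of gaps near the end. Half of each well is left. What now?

My best bet is a partial clog building up during the run. The event rate collapsed, the time plots have gaps, and CD45 faded along with CD169. Since I ran from the top dose down, dose is confounded with run order, and the bright no-enzyme well at the start says order is what mattered. I can't conclude anything about sialidase yet, but the leftover halves should rescue it.

Settling could have added to the falling rate, though it wouldn't dim the cells. Air from low sheath or a loose connection is the other thing to check.

1. I'll keep the plate cold and dark and rerun today. If it has to wait, I'll fix every well alike in 1 to 2% formaldehyde for 15 minutes, wash and refrigerate.
2. Check the sheath, waste and connections, and purge any air. Then run 10% bleach and water for about ten minutes each, or the instrument's unclog cycle.
3. Run QC beads for a few minutes before risking any cells. If rate and brightness won't hold steady, I need the facility or another cytometer.
4. Resuspend in cold buffer with 2 mM EDTA and filter through 40 µm mesh. Top up all wells equally and set the uptake volume so the probe can't draw air.
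5. Rerun at low to medium speed in shuffled order, with mixing and rinses. Split the no-enzyme well to read at the start, middle and end, and watch CD45 against time so I can stop if it drifts.

If CD45 and the repeated control stay flat and CD169 still rises with dose, the effect is worth repeating properly. If CD169 is flat too, the curve was an artefact. If the same wells stay dim whatever the order, the trouble is in the samples and I need a fresh plate. That one gets a randomised layout and MAL-II, SNA or PNA staining to confirm the enzyme worked.

A real rise needn't mean more CD169, since the cell's own sialic acids can partly mask it from clone 7-239. To see whether that happens on U937s, I'd stain separate wells of any repeat with 7-239 and the less affected 7D2. A rise mainly with 7-239 would point to unmasking.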